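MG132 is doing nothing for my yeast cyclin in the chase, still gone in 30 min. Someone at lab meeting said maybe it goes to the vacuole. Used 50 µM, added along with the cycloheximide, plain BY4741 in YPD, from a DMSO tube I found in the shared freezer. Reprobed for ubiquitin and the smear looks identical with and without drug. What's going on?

Your MG132 almost certainly isn't inhibiting the proteasome. The ubiquitin smear should get heavier when it works, so this experiment gives no reason to invoke the vacuole, and the proteasome remains the best bet for a cyclin.

There are three likely problems, in this order:

- BY4741 takes up MG132 poorly and pumps it out. Use pdr5Δ with 50 to 100 µM. To keep your strain, grow it in synthetic medium with 0.1% proline replacing ammonium sulfate, add 0.003% SDS for three hours, then add 75 µM MG132.
- Adding it with the cycloheximide is too late for such a short-lived protein. Pretreat for 30 minutes and keep it present throughout.
- The freezer tube may be degraded or mislabeled. Make a fresh 20 to 50 mM stock in dry DMSO and freeze single-use aliquots.

Before another chase, treat BY4741 and pdr5Δ with fresh drug or DMSO for an hour and blot for ubiquitin. Leave cycloheximide out, since it depletes ubiquitin and can mask the buildup. An extra pdr5Δ lane with the old stock will tell you whether that tube works. Once the smear increases, chase at 0, 10, 20, 30 and 60 minutes, harvesting straight into TCA.

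If the drug remains troublesome, use cim3-1 or pre1-1 pre2-2 alongside its matched parent after an hour at 37°C. Check budding too, because proteasome inhibition stalls the cell cycle, which itself can change cyclin stability.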